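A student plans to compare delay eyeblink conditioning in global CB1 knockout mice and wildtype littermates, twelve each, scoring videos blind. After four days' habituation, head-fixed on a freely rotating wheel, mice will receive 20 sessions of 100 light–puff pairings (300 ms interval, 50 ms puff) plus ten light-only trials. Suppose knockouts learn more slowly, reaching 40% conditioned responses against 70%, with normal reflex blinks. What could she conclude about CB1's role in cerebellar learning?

The light, puff and head fixation are the same for both groups, and normal reflex blinks argue against a sensory or eyelid defect large enough to explain a 30-point gap. The wheel is less neutral. Besides making restraint tolerable, it lets each mouse choose how much to run, and locomotion speeds delay conditioning and enhances conditioned blinks, probably by adding mossy fibre drive to the cerebellum.

Global CB1 knockouts tend to be hypoactive, and habituation is unlikely to remove that. They would need to run substantially less to produce this gap, but that is quite plausible, and littermate controls would not correct it. Reflex blinks could remain normal throughout.

She could therefore conclude that CB1 loss slows acquisition under self-paced conditions, but not that cerebellar plasticity needs CB1. I think reduced running is the likelier explanation for much or all of the difference. She should record wheel speed, compare animals with similar activity across training and, most decisively, train both genotypes on a motorised wheel at the same speed. I would expect the gap to shrink or close. If it persists, a cerebellum-specific deletion would be the next step in locating the defect.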